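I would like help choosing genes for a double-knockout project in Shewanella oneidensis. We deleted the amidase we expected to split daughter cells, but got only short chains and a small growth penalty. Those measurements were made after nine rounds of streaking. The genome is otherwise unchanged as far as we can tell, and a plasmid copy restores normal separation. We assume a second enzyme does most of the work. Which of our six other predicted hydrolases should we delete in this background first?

The chaining and slow growth of an amidase mutant can fade substantially within about five passages, even when sequencing finds no suppressor. Your mild phenotype therefore does not yet show that another enzyme normally does most of the work. Evidence for this fading is qualitative and limited to one species, but I would check before investing in six double mutants.

1. Return to stocks frozen at isolation, or construct several independent deletions again. Freeze them immediately, including very small or sticky colonies, and log every passage from construction onward. Everything else depends on this material.

2. Describe growth, texture and morphology right away on plates, as a severe mutant may not grow in liquid.

3. Streak the isolates and parent nine times, plus any construction passages missing from that count. Save intermediates, then assay first and last stocks together with little regrowth.

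4. Examine gently prepared samples by light microscopy and tally all chain lengths and clumps. Look for loss of the very long chains, which electron microscopy can miss. Short ones may occur at either stage.

5. Evaluate growth, texture, chaining and motility individually, since some can recover while others stay defective.

6. Sequence both ends of the series and complement the new deletions. Like your existing controls, these address the genetic cause without showing that severity was preserved.

Let the outcome choose the project. If fresh mutants are much worse, publish both states with passage numbers and judge the amidase by the earliest. Other hydrolases then become candidates for explaining the recovery, which is a different question from who normally splits the septum.

If independent fresh mutants are equally mild, a search for overlapping enzymes is reasonable, beginning with those predicted to act at the septum. Compare singles and doubles at matched, early passages. Inducible depletion can probe whether adaptation occurred inside the first colony.

Until then, describe yours as a passaged strain with no detected secondary mutations and a possibly greater initial defect.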